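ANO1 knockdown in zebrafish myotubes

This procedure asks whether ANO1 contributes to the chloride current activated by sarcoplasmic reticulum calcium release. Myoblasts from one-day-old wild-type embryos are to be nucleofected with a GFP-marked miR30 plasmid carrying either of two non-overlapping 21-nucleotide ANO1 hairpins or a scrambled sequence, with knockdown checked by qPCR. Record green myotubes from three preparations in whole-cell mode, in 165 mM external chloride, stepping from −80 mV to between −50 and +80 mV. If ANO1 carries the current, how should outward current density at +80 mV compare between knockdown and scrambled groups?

The likeliest route to a wrong answer is that qPCR shows knockdown while the recorded cells retain channel protein, giving a false negative. Hairpin silencing can be inefficient in zebrafish, and existing channels must turn over. However, you are transfecting myoblasts before they build most of their muscle membrane machinery, so several days of differentiation with reduced transcript should limit channel supply. This is more likely to make the effect partial than to erase it.

Your controls would also miss reduced calcium release, which could lower the current even if another channel carried it. Two independent hairpins are unlikely to share that off-target effect, and normal calcium transients would confirm that release is intact. The step to +80 mV is itself suitable, because skeletal muscle release is triggered by the voltage sensor and needs no calcium entry.

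If ANO1 carries the current, both hairpins should give clearly lower outward current density at +80 mV than the scrambled control. That outward current is chloride entering the cell, strongly favoured by your 165 mM bath. Expect a reduction in pA/pF that broadly follows knockdown efficiency, with some residual current from the remaining channels.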